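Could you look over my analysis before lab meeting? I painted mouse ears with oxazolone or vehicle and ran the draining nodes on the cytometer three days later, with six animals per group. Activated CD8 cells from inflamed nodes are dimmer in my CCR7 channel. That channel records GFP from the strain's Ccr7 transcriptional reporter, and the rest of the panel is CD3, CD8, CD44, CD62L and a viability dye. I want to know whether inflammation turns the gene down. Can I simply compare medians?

Yes, compare the medians. Dim CCR7 in inflamed nodes needs extra care when it is measured with an antibody such as 4B12, because bound CCL19 can interfere with antibody binding. In that case you would compare acid-stripped and mock-washed aliquots, after checking the effect by cold ligand loading, since findings vary between laboratories. Your signal comes from GFP inside the cell. Chemokine sitting on the receptor cannot hide it, so stripping would only stress your samples.

Gate live, single CD8 T cells, then define matching CD44 and CD62L subsets so that a change in composition does not pass for a change in expression. Use identical instrument settings throughout. Subtract the median autofluorescence of comparable reporter-negative cells, ideally from similarly treated mice, because activated cells are often larger and more autofluorescent.

Plot one value per mouse for each subset, and report the group difference with its confidence interval. A lower value supports reduced Ccr7 reporter expression. GFP persists after transcription slows, so measure mRNA in sorted cells if the exact timing matters.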